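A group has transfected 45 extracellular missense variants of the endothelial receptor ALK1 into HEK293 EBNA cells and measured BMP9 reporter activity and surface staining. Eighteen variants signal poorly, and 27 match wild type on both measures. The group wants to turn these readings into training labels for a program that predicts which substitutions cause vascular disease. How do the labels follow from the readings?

Model a transfection-corrected reading in host h as R = B(h) + G(h) × F(v,h) × A(v). Here B is background, G is pathway gain, F is the amount of properly folded surface receptor for variant v, and A is its signalling ability. Scale F and A to wild type. Below saturation,

(variant − empty vector)/(wild type − empty vector) = F(v,h) × A(v).

Background and gain cancel, but the host remains in F. If production cells fold a marginal protein unusually well, both signal and staining look normal. A nonbinding control has A near zero everywhere, so it cannot expose this.

The 27 apparent passes therefore need new hosts before they become labels. Repeat the same assay in endothelial cells and an unrelated non-production line, setting thresholds from benign and pathogenic controls in each. Include a mild folding mutant if available, and require it to fail. Label double passes normal and double failures damaging. Withhold the rest from training.

Evidence for such masking is thin, and the folding explanation is untested. Comparing surface-to-total ratios and glycan maturation across hosts helps check it.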